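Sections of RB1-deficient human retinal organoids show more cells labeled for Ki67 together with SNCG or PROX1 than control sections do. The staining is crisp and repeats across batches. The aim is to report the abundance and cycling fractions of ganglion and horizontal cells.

A quick count could report multiplying neurons when their share is actually falling, because dividing cone precursors also carry these markers. Restain with a nuclear dye, Ki67, one lineage marker and a cone marker together. Confirm that the cone marker, such as CRX, labels tumor cells and spares control neurons. Using z-stacks, accept only lineage-positive, cone-negative cells as candidates, and divide Ki67-positive candidates by all candidates. Neither a second neuronal marker nor an adjacent section settles identity. This correction has not been benchmarked, so measure and report the double-positive share.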